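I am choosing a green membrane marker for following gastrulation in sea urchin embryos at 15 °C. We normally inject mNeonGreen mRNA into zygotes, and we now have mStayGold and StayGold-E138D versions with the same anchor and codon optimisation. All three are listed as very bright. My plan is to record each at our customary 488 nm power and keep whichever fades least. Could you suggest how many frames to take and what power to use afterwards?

Take several hundred frames, but establish a separate power for each marker first. A shared setting flatters a dim protein, which may fade slowly while never giving enough signal.

Listed brightness cannot supply those powers, because it leaves out how much functional protein an embryo accumulates. Even a conservative reading can leave you with half the excitation you need. For membrane labels made from codon-optimised mRNA in day-old zebrafish, mStayGold is only level with mNeonGreen, E138D is about half as bright, and mBaoJin also falls short. Their merit is resistance to bleaching. A cold-water species needs its own ranking.

Add a constant amount of identically anchored mScarlet3 mRNA to every injection mix. Using fixed settings, collect three fields from around 20 gastrulae per marker. Remove laser-off background, calculate green/red, and average by embryo. Express each marker's mean as a fraction of mNeonGreen's, then divide your customary power by that fraction, staying below saturation.

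Once starting signals match, run triplicate movies over the same scanned area, normalise to the first frame, and choose the most durable marker.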